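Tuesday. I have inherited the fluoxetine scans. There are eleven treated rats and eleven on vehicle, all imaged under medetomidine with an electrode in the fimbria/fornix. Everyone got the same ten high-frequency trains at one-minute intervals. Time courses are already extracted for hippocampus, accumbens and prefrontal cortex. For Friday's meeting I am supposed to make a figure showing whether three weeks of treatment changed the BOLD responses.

Can I just average each group? Identical stimulation doesn't guarantee identical states. I should expect about half these rats to have a prolonged first hippocampal response, probably from afterdischarges. Deleting that train won't help, because their late hippocampal responses will be larger too. If the states differ by D, pooling shifts my group difference by (p1 − p2) × D, where p1 and p2 are the prolonged fractions. With eleven each, chance typically gives around 0.2 × D.

So I need individual hippocampal traces first, scaled to their initial baseline, without filtering away slow elevations. I'll hide the treatment codes, plot first-response recovery times, and split if I see two clusters. The accumbens may show nothing prolonged, so every region inherits the hippocampal label.

Then I'll take percent change from the 12 seconds before each train, average trains five to ten per rat, and compare fluoxetine with vehicle within each adequately sized class.

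What if fluoxetine changes who gets afterdischarges? That could bias my comparison, so Friday's figure also needs class counts and the all-animal result.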